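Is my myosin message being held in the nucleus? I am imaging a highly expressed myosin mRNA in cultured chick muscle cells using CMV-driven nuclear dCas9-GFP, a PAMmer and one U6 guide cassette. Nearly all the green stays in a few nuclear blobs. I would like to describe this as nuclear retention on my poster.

Calling this retention could mistake unloaded dCas9 for RNA. Those blobs are probably nucleoli, where the protein collects when guide runs short. One cassette may not keep pace with CMV, even for a plentiful message. Put three to six cassettes on one plasmid, each with its own U6 promoter, spacer, scaffold and terminator. Keep the PAMmer and, if possible, lower dCas9 with an inducible promoter. Evidence outside human U2OS cells is thin, so check that cytoplasmic signal grows with copy number and exceeds copy-matched non-targeting controls.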